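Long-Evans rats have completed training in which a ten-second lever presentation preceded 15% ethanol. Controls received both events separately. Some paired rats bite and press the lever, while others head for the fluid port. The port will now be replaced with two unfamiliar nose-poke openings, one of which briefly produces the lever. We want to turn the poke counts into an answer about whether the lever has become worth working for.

The cue predicted ethanol, so timing matters. Both openings attract background poking, which subtraction removes. Subtracting controls then removes the lever's unlearned appeal:

Reinforcement = paired (active − inactive) − unpaired (active − inactive).

This may be positive only in some later sessions, and only for lever-engaging rats (sign-trackers). Therefore, calculate it across about four daily unrewarded tests, also examining sign-trackers separately. Exploration is an unproven cause, and brief habituation cannot guarantee first-day detection. Other laboratories commonly detect food-cue effects in one session, describing no habituation, so verify your own time course.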